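In acute midbrain slices from NTSR1-Venus mice, the tagged neurotensin receptor sits both at the membrane and in internal puncta before any agonist is added. If you image internalization expecting the diffuse baseline of cultured hippocampal neurons, you risk mistaking existing puncta for a drug response.

One possible explanation is that slicing releases endogenous peptide, which internalizes the receptor. Other effects of cutting, or normal receptor clusters and stores, could also account for the puncta.

You can keep slices in an antagonist until imaging and still get a response. In substantia nigra and ventral tegmental area slices recovered in 1 μM SR48692, the agonist PD149163 at 10 μM drives puncta formation throughout somata and processes despite any carryover. Expect counts to rise above controls within about half an hour. Baseline puncta persist in antagonist, and although pretreatment may improve the response, its advantage over ordinary recovery is not established.

One way to do this is to cut 250 μm slices, recover them in cutting solution for 30 minutes at 33 °C, and hold them in that solution with 1 μM SR48692 until imaging. Take a two-photon baseline stack in drug-free imaging solution, add 10 μM PD149163, and count vesicle-sized puncta in stacks taken every 15 minutes for an hour. Include untreated and antagonist-only slices. To limit contamination between runs, you can rinse antagonist-exposed components with 70% ethanol and then water, and replace those exposed to agonist.

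Cultured hippocampal neurons and HEK293 cells need no pretreatment, because agonist clearly internalizes NTSR1 without it. Perfusion-fixed brain shows puncta along neuronal membranes but needs no pretreatment either, because cutting after fixation cannot trigger internalization.

In live slices, residual antagonist could distort onset kinetics or low-dose responses, so let a pilot decide whether to pretreat, especially with other doses, agonists, regions or receptors. Recover slices from the same animals with and without antagonist, give both groups agonist, and count puncta blind before and after. Keep the pretreatment if it consistently enlarges the response, or lowers the baseline without slowing or shrinking the response. Otherwise, recover slices as usual.

For midbrain NTSR1 stimulated with 10 μM PD149163, make recovery in 1 μM SR48692 the first thing you try, remove it only at imaging, and always judge each slice against its own baseline count.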